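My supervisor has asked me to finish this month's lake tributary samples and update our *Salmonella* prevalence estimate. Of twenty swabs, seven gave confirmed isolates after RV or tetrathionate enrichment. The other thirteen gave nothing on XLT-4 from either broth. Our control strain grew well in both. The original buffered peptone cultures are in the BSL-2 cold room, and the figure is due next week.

The natural first move is to divide seven by twenty and report 35%, reassured by the control and by two broths agreeing. But a well-fed control cannot show whether cells stressed in a stream survive those broths. Both can miss *Salmonella* that is still culturable in the peptone, so my thirteen blanks are unfinished.

I'll fetch their pre-enrichments and streak each straight onto XLT-4, incubate at 37°C, and check tomorrow and the day after. Up to three suspect colonies per sample will be purified and tested by PCR. If x samples confirm, prevalence becomes (7 + x)/20, and the share of positives the broths missed is x/(7 + x). Only the remainder get labelled "not detected". Should amplicon serotyping fail on a recovered sample, it stays positive with its serovar missing.

I can't predict x, since this approach has had little testing and broth performance varies through the year. Refrigeration may also have cost me some cells, so future batches get streaked on transfer day. I'll mark the date of this change and use the broth-only figure for comparisons with earlier months.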